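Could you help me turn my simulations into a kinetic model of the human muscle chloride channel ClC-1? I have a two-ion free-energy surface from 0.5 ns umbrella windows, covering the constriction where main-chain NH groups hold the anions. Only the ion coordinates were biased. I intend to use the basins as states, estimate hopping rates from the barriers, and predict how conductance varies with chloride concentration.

Secure your list of states first, because one may be missing. An outward-facing side chain can govern how its backbone grips chloride, as F357 does in CLC-ec1, and half a nanosecond cannot average occasional rotations.

1. Search each window for slow or occupancy-dependent side-chain torsions around the constriction.
2. Recalculate a separate surface with each rotamer restrained.
3. Umbrella-sample the torsion itself at each fixed occupancy: empty, single and double.

Then define kinetic states by both occupancy and rotamer, taking hopping barriers from step 2 and rotamer weights and switching barriers from step 3.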